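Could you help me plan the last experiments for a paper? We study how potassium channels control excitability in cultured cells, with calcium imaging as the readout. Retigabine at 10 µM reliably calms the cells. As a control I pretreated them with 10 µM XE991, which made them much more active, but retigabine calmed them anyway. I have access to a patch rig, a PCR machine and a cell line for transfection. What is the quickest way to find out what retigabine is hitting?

Start by finding out how completely 10 µM XE991 inhibits the Kv7 subunits in your cells. Your control only works if almost no current remains, and increased activity can follow even a partial block. With Kv7.5-containing channels, expect about half to remain, enough for retigabine to drive the total above where it began. With Kv7.4, expect strong block and hardly any rescue. Experience differs from lab to lab, so test this in your own preparation as follows.

1. Run quantitative PCR for the Kv7 subunits on the cultures you actually image, since expression shifts between cultures. Confirm the proteins by staining, but don't treat brightness across antibodies as a measure of abundance.

2. Work out the likely unblocked share from u = 1/(1 + concentration/IC50). Take the IC50 as about 60 µM for Kv7.5 and 1–5 µM for the other four. The equation can understate block of Kv7.5, so substitute a measured value when you have one.

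3. Multiply that share by the factor by which retigabine increases current at your cells' voltage. If you get close to one or more, expect reversal through Kv7 itself. Allow no enhancement for Kv7.1, which retigabine doesn't open.

4. Put most of your effort into voltage clamp. Obtain the current with vehicle (Iv), with XE991 (Ix) and with XE991 plus retigabine (Ir). A value of one for (Ir − Ix)/(Iv − Ix) means everything lost has returned. Run transfected Kv7.4 alongside as a sensitive reference. Kv7.5 expresses poorly by itself, so you may need to pair it with Kv7.3.

5. Return to intact cells and monitor membrane potential during imaging. If spared channels are responsible, the cells should repolarize as they quiet, and more complete block should blunt the response.

If retigabine still calms them when you have shown the current is nearly gone, look at other targets, such as calcium channels. Otherwise, report Kv7 rescue as the likely explanation where the recordings support it, while allowing for additional effects.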